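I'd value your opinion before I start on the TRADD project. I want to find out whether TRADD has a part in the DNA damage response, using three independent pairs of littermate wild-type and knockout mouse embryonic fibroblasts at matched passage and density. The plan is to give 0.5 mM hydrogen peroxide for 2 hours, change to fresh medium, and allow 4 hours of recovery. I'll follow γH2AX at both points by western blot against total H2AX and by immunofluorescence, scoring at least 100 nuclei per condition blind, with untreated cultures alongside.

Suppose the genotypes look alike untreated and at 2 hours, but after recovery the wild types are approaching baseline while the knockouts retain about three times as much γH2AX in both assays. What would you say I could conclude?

My first thought is that peroxide oxidises proteins too, so the knockouts might simply suffer more general injury. But to explain a threefold gap, that extra injury would have to be substantial while leaving γH2AX unchanged at 2 hours. Unless that signal is saturated, I find this unlikely. The matched induction suggests a comparable insult, with the difference arising during recovery.

I also wonder about dying cells, since TRADD participates in death signalling and apoptosis generates γH2AX. That would require many more bright, uniformly stained or condensed nuclei in the knockouts, which your immunofluorescence would readily distinguish from persistent foci. I have no particular reason to expect it. Likewise, a cell-cycle difference large enough to triple the signal seems unlikely with matched littermate cultures that look alike both untreated and at 2 hours.

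So I would conclude that TRADD does have a part in the response to peroxide-induced DNA damage: it is dispensable for γH2AX induction but needed for its timely resolution, consistent with slower repair in the knockouts. I would stop short of saying it acts directly at breaks, because γH2AX reports signalling. A comet time course and TRADD re-expression would be the natural next steps.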